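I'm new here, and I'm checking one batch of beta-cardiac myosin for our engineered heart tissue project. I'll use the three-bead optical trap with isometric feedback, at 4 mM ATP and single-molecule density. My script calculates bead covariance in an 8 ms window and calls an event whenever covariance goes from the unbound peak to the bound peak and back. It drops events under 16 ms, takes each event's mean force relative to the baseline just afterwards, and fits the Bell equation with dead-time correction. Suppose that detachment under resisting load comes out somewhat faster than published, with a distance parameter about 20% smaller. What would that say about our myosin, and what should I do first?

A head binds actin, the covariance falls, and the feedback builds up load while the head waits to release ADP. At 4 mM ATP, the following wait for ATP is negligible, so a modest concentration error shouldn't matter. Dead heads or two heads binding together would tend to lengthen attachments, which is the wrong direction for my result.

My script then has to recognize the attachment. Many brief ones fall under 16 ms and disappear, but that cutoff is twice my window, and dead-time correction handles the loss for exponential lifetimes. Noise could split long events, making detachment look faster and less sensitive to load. Nothing so far establishes that each ending I call is a detachment. Requiring a full return to the unbound peak rejects small fluctuations, but a jolt shared by both beads could pass that test with the head still attached. My cutoff would then discard some fragments and count the others as whole lifetimes, and I'd measure an early fragment's baseline while it was still loaded.

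I have a second signal to consult. After real release, motor-bead force should fall back to its unbound level, so a brief gap with sustained load is suspect. Reasoning can't tell me whether those gaps actually arise. It took measurement to find, so far on only a little evidence, that under feedback covariance does sometimes spike for a few milliseconds mid-attachment, and the cause isn't settled. Plotting force beside covariance will show whether mine do.

I can't yet say anything is different about our myosin, because my script may be splitting attachments. I'll first merge across gaps that both last under 16 ms and show no return of force to baseline, then filter, measure forces and refit. I'll inspect events near zero force separately, since the force test says little there.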